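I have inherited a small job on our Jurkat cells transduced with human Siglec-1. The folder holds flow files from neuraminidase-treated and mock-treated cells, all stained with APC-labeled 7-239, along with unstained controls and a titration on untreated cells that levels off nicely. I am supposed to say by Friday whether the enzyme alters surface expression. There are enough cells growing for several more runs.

Staining with 7-239 reflects how exposed Siglec-1 is as well as how much is present. The receptor binds sialic acids on its own membrane. My instinct says that an antibody with half-maximal binding near 3 nM should beat such weak ligands, but they are tethered close by at high density, which may explain why it still undercounts. I should expect the treated files to be brighter even if expression is unchanged.

What I most need, then, is 7D2. It also binds the terminal domain and blocks ligand, yet desialylation barely raises its signal. That makes it my better, though approximate, guide to abundance.

I will split a fresh culture between buffer and 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C, then check that MAL-II staining drops. Each half gets one tube for 7-239 and another for 7D2, since mixed probes could interfere with each other. I will titrate both antibodies on both halves. The plateau in the folder cannot tell me that every receptor was reached.

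For each clone, I will subtract background from the medians and take treated over mock to get R. Then R(7-239) / R(7D2) gives me an uncalibrated unmasking index. If it stays above one across runs while 7D2 hardly moves, I will report similar expression with greater accessibility. If both signals climb substantially, I will need surface biotinylation and an immunoblot before answering.

I also want to see whether GM3 liposome binding rises and whether blocking Siglec-1 prevents it. I must not normalize that binding to 7-239, or I will erase some of the change I am checking.

This behavior has only thin support, from a mouse line overexpressing the human protein. Our Jurkats could have little masking and show no shift, so I will measure the size rather than assume it.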